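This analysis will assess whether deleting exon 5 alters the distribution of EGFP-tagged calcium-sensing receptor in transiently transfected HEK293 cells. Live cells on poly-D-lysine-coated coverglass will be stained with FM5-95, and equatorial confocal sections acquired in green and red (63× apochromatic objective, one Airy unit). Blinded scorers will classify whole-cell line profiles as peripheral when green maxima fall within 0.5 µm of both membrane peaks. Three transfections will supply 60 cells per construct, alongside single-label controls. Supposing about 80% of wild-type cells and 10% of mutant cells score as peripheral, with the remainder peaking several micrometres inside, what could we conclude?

Confocal imaging cannot separate the plasma membrane from endoplasmic reticulum lying just beneath it, so a peripheral score does not prove surface insertion. However, that ambiguity spans a few hundred nanometres, whereas the internal peaks lie several micrometres away, and both constructs share the same optics and blinded scoring. The difference, about 48 versus 6 cells out of 60, is also far beyond sampling variation, provided it appears in each of the three transfections. We would conclude that deleting exon 5 shifts the tagged receptor from a mainly peripheral to a mainly intracellular distribution in HEK293 cells, consistent with impaired delivery to, or retention at, the plasma membrane.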